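Dear colleague,

RNase H digestion is meant to count R-loops, places where RNA has paired with DNA and pushed one strand aside. Whatever signal the enzyme removes is taken as the total. But some loops resist, probably because the displaced strand folds very stably, and so the total comes out low.

Bacterial typing has a comparable gap. The standard markers for livestock strains of Staphylococcus aureus CC398 identify one farm lineage, and call another, found in China, human. The mechanisms differ, but both tests treat an unfamiliar form as a negative. Now to your proposal.

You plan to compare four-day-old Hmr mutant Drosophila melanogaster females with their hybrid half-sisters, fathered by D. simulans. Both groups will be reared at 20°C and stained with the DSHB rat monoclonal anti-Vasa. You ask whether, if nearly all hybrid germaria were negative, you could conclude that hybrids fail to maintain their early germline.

Your groups differ in which forms of the target they can make, so unequal recognition could pass for unequal abundance. Your antibody is the enzyme or the marker panel, and the fathers contribute the unfamiliar form. Hybrids do lose many germ cells, but you would overstate the loss.

That monoclonal binds melanogaster Vasa and fails on simulans Vasa. For unknown reasons, only the simulans protein is detectable in hybrid germaria and through stage 3, so occupied germaria can stain blank. You could say only that they lack detectable melanogaster Vasa. Before claiming more, find an antibody that stains germaria of both parent species, score both groups with it, and check the apparently empty germaria for spectrosomes and fusomes with alpha-spectrin.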